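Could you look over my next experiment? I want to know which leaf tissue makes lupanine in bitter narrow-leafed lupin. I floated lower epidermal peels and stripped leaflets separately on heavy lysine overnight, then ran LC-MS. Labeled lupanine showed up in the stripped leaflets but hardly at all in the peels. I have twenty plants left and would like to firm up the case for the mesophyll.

Isolated lupin epidermis loses nearly all its alkaloids within hours, so even a major producer can look inactive. Check whether your peels also lost their unlabeled lupanine.

Next, feed whole detached leaves 5 mM labeled lysine through the petiole, and peel only at harvest. Freeze both fractions immediately, taking at least three leaves each at 0, 6, 10, 18 and 24 hours. Look for the tissue leading in both labeled lupanine and percent labeling. Measure labeled lysine to check for unequal delivery, and confirm with biosynthetic gene expression, since feeding cannot exclude rapid import.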